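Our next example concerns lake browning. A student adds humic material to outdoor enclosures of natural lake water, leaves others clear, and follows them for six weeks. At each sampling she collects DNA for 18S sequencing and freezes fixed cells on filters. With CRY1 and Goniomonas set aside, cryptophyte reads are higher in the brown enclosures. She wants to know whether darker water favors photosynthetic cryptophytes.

Her reads cannot settle this, because colorless cryptophytes seem to be assigned to photosynthetic genera as well. She may simply have encouraged heterotrophs. Her response variable must be cells with plastids. She should tag cryptophytes on every filter with a general fluorescent probe, stain with DAPI, and inspect each tagged cell for chloroplast autofluorescence. Plastidic cryptophytes divided by all eukaryotes, times eukaryotes per milliliter, gives the concentration to compare between treatments. We know little about how widespread the colorless cells are, and tallying them too will tell her whether they matter here.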